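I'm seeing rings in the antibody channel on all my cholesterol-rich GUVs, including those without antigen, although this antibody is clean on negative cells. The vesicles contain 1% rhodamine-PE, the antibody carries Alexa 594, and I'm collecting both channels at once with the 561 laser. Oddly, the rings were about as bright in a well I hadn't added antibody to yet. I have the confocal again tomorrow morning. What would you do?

You're almost certainly seeing rhodamine bleed-through, given the rings without antibody. The 561 laser excites both dyes and their emissions overlap, so sequential scanning alone won't fix it.

1. If you can, make vesicles tonight with 0.1% of a green lipid dye, such as Atto 488-DOPE, and keep your antibody. To keep the vesicles instead, use an Alexa 647 antibody excited at 633 or 640 nm.

2. Tomorrow, scan sequentially and start with a well without antibody, whose rims should now be dark in the antibody channel.

3. Compare vesicles with and without antigen at those settings. Only rings that appear on blanks after adding antibody suggest sticking.

If neither dye is available, make unlabelled vesicles and find them by transmitted light, with sucrose inside and osmotically matched glucose buffer outside for contrast.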